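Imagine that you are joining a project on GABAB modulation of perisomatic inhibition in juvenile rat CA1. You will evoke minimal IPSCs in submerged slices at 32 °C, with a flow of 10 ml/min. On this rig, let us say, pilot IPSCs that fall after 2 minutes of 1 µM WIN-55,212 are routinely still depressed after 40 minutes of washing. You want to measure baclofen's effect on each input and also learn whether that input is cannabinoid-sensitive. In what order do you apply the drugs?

Think about when the traditional order, with WIN last, costs you something needlessly. It does so when a brief pulse would have washed out. In warm, rapidly perfused juvenile rat CA1, sensitive IPSCs ordinarily dip by about 40% after a 2-minute pulse and recover in around 5 minutes, which lets you identify the input first.

Now look at your pilots. The pulse was already short, the wash was already long, and the responses stayed down. Whatever the reason, WIN given first on this rig would leave you measuring baclofen on a synapse that is still suppressed. So the traditional order is the right one, and here is how you run it.

Start with a fresh slice in 10 micromolar NBQX and 50 micromolar APV. Clamp the pyramidal cell at minus 65 millivolts, using an internal with 100 millimolar potassium gluconate and 40 millimolar potassium chloride. Put your electrode in the cell layer, 10 to 20 micrometres from the soma, and stimulate just over threshold every 10 seconds. Take five minutes of baseline.

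Then give 10 micromolar baclofen for five minutes, and average the responses from minutes three to five, failures and all. Watch the holding current too. An outward shift of roughly 90 picoamps tells you that postsynaptic GABAB receptors have been activated.

Next, exchange baclofen for 5 micromolar CGP-55845 for five minutes. When the IPSC comes back, you know that you were seeing inhibition and not rundown. That restored amplitude is also your reference for the following step.

Only now do you add 1 micromolar WIN. You don't need this response to recover, so let it develop and compare it with the reference. If the input is insensitive, finish with five minutes of the M2 agonist arecaidine but-2-ynyl ester tosylate at 10 micromolar, where a drop of about half points to a putative parvalbumin cell.

Change the slice after each recording, and sort your baclofen results by WIN sensitivity afterwards.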